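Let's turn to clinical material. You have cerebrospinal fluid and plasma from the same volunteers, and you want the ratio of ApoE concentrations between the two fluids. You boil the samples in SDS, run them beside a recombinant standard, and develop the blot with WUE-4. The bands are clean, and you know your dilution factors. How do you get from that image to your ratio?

Digest fresh aliquots of both fluids with neuraminidase before adding SDS, and blot them beside aliquots incubated without enzyme. Once further digestion adds nothing, take your ratio from the digested lanes, allowing for dilution and staying within the linear range.

Why bother? WUE-4 reads sialylated ApoE too low, and boiling doesn't cure that. ApoE in spinal fluid is generally more sialylated than in plasma, so your original image could understate the ratio. We know this antibody effect from cultured liver cells, so let your own pairs show how much it matters here.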